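A pathologist might naturally assume that a prostate gland stripped of its muscle sheath has turned invasive. In mice with MYC-driven tumours, however, the sheath often goes while the growth is still contained. Invasion takes further steps, and counting unsheathed glands exaggerates it.

Cell biologists can be similarly misled when they restore the protein Mff to cells lacking it. Mitochondria divide again, yet the antiviral response can stay weak, probably because the protein is overloaded with phosphate. Division is a separate job, and making the protein, like losing the sheath, is only a milestone on the way to the outcome that matters.

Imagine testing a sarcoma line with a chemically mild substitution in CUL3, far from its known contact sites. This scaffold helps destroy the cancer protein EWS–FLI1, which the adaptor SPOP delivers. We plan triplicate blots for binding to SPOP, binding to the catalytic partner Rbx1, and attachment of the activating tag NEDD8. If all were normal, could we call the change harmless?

These are milestones too. Like lost muscle or restored Mff protein, a fully built disposal machine can be seen without the final event, so we might acquit a damaging mutation.

At least one such mild CUL3 change passes all three tests yet impairs disposal, apparently by weakening SPOP's grasp of its target. Before saying "harmless", isolate SPOP with each version of CUL3 present and measure the EWS–FLI1 attached, briefly blocking protein destruction so that supplies are equal. Then deplete CUL3 and SPOP separately in this line and several with ordinary CUL3. If the target accumulates only in the others, suspect that this line's machinery had already stopped.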